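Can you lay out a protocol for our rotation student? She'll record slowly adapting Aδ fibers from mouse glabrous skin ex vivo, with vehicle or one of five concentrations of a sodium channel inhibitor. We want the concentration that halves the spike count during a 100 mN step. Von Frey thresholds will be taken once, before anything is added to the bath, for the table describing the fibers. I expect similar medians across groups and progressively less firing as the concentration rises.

Your design works as it stands. Matching filament medians become a problem when they are measured after treatment and used to argue that a drug reduced firing while sparing threshold. Yours are collected before exposure and simply describe the sample. The drug result comes entirely from spike counts at a controlled force, which measure just what you want to know.

She can follow the ordinary procedure.

1. Mount the skin and tibial nerve in oxygenated buffer, maintained at 32 ± 0.5°C and pH 7.45 ± 0.05. Assign each preparation to vehicle or one concentration, using coded solutions.
2. Search with a blunt glass rod until she has a single unit with a clear receptive field. Keep units that conduct at 1.2–10 m/s and continue firing during sustained pressure.
3. Record 2 minutes of resting activity. Apply the filaments in ascending order and write down the lightest one that evokes a response.
4. Center the stimulator on the field and deliver 100 mN for 10 seconds. Count the spikes to obtain the predrug response, allowing a minute between any repeats.
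5. Apply the assigned solution for the same exposure time in every preparation, then deliver the same step at the same spot.
6. Express the second count as a percentage of the first, and scale those percentages to the vehicle group's mean.
7. Plot the remaining response against log concentration and fit an inhibition curve. Read off the concentration at which 50% of the response remains.

Put each group's filament median and interquartile range in the descriptive table, next to conduction velocity and the numbers of fibers and mice. Then report the fitted value, with its confidence interval, as the concentration that halves Aδ firing at 100 mN.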